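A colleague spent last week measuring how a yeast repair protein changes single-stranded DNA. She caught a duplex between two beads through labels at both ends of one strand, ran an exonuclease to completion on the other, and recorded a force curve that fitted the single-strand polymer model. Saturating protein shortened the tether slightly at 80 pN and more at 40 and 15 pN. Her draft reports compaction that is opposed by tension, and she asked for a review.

Her interpretation is sound. Shortening can mislead when a force-melted duplex retains a slack complementary strand, because protein can couple the strands and spread the load, removing about 0.05 nm/nt at 80 pN without compaction. She digested the complement before adding protein, so the remaining strand carries the full tension throughout. The change therefore belongs to that strand and its bound protein. She should subtract the coated extension from the bare extension at each force, divide by the number of nucleotides, and report the compaction with its uncertainty as planned.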